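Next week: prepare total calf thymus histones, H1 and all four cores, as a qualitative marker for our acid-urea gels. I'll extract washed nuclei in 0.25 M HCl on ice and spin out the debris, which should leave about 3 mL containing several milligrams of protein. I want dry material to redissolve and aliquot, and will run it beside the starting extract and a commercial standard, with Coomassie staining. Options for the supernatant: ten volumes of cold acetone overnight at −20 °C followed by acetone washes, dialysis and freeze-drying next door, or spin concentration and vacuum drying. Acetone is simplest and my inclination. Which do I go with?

Several milligrams in 3 mL puts the protein at around a milligram per millilitre or more, which is ample for solvent precipitation. Ten volumes brings the acetone to about 91%, and a night in the cold gives the precipitate plenty of time to form. The total of roughly 33 mL fits an ordinary solvent-compatible centrifuge tube.

Could one histone class be left behind? H1 is the natural worry, because it is very lysine-rich and stays soluble in some acids that precipitate the cores. That selectivity matters with perchloric acid or dilute trichloroacetic acid. Here the extract is in HCl, and both H1 and the core histones precipitate well as their hydrochlorides in such a large excess of acetone. Small differences in recovery would hardly matter for a qualitative marker.

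Might leftover acid or salt spoil the gel? Acid-urea separations are sensitive to salt, but the nuclei have been washed, and most of the free HCl will leave with the supernatant and acetone washes. Residual traces should be unimportant in an acidic sample buffer. Denaturation is equally harmless, since the proteins will be run in urea, and histone hydrochlorides normally redissolve readily in water.

Degradation is also unlikely to separate the options. Cold, strong acid suppresses most protease activity, and the precipitation keeps the material cold. In any case, the planned lanes already cover the plausible failures. The starting extract will show whether a band was lost during recovery, and the commercial standard will help identify the bands and reveal an incomplete extraction.

What would the alternatives add? Dialysis and freeze-drying would work, but cost more handling and a trip next door for no needed improvement. Spin concentration risks losing small, sticky proteins on or through the membrane, and then sends residual HCl into the vacuum system.

Go with the cold acetone precipitation and washes, just as you have described them.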